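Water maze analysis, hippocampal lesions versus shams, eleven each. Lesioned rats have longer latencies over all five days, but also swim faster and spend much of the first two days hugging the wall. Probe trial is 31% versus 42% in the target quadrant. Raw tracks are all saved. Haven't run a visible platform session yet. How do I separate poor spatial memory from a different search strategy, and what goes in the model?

Classify the saved tracks by strategy, using Rtrack or Pathfinder, and run the visible platform session now to check vision, motivation and escape behaviour. A deficit that persists after wall hugging subsides, with normal cued performance, supports impaired spatial memory.

Replace latency with path length or corrected cumulative search error, since speeds differ. Fit a mixed model with group, day and their interaction, plus a random intercept and, if supported, day slope for rat. Model spatial versus nonspatial strategy similarly with logistic regression.

Analyse speed and thigmotaxis as separate outcomes. Adjust for them only as a sensitivity check, because both may result from the lesion.

For the probe, compare groups on mean distance to the platform location, and test each against 25% quadrant time. If ambiguity remains, give the next cohort nonspatial pretraining.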